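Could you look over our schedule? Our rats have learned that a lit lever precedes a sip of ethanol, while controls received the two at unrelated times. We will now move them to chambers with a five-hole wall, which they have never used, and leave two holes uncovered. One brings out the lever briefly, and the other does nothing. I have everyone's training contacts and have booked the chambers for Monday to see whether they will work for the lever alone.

Book through Thursday and test daily without ethanol. Monday could miss a preference that appears only in some later sessions, perhaps only in sign-trackers, the rats that engaged the lever during training. Analyze active minus inactive pokes across days, comparing paired rats with controls and sign-trackers with other paired rats.

Exploration of unfamiliar holes is an unproven explanation, and brief habituation cannot guarantee a Monday effect. Check the timing in your chambers, since the delay comes from one laboratory's ethanol work. Elsewhere, food cues commonly work in one session with no habituation described.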